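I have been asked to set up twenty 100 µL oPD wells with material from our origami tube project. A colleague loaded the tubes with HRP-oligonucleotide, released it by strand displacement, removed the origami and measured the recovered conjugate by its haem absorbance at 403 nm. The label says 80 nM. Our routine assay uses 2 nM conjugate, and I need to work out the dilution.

Would I need an activity ratio first? I would if the HRP were still inside origami counted by DNA absorbance, where empty structures and possibly confinement affect the rate per mole. Labs get mixed outcomes there, both well below and well above free enzyme, so anyone using loaded tubes should check their own.

But my conjugate is free again, and its concentration comes from the enzyme itself. Neither concern applies. I will use the normal fortyfold final dilution, which takes 50 µL of stock for 2 mL of reactions, and make a little spare.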